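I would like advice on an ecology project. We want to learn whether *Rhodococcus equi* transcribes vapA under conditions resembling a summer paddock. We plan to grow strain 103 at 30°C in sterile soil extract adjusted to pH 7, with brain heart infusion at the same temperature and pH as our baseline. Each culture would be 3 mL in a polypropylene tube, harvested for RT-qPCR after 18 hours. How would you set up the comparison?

Move the starter and both sets of cultures into glass tubes. In brain heart infusion at 30°C, some plastics are enough to turn on this strain's vapA, by around 70-fold at the mRNA level for strongly inducing polypropylene. A baseline that high could conceal a response to soil, or even make the extract look repressive. The tube effect is unproven in soil extract, so you cannot count on it cancelling between the two media.

Grow the starter overnight at 30°C and pH 7. Inoculate 3 mL of each medium to OD600 0.1, then shake at 200 rpm and 30°C for your 18 hours. Add a glass broth culture at 37°C as a positive control, expecting about 200 times the baseline transcript level.

Should you need disposables for a larger survey, check the lot in each medium first. Use one starter for at least three plastic and three glass tubes at 30°C, keep the warm control, and require matching RT-qPCR values from the two materials. For the present question, compare soil extract in glass with broth in glass.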